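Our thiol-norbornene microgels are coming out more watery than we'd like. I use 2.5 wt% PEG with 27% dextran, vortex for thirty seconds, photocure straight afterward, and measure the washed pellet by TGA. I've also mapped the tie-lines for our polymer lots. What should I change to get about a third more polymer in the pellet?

Most people would add dextran to reach a richer PEG endpoint, but that will probably change little. Immediate curing seems to trap incompletely separated phases, so pellet content follows overall PEG.

Make batches at 2.5, 3.8 and 5.2% PEG, since the gain is less than proportional. Keep them well inside the two-phase region, with identical prompt curing and packing. Fit TGA polymer fraction against overall PEG using a line with an intercept, and read off your target. This rule has had little testing, so include a dextran-only change, which should barely move the result.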